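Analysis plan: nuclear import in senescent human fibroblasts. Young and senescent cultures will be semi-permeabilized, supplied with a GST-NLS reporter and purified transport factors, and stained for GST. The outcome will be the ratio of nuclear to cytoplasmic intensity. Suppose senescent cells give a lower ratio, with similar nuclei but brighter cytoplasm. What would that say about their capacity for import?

The conventional reading would be impaired import, but this treats all cytoplasmic staining as a report on transport. Background alone can depress the ratio. In semi-permeabilized HeLa cells with immunostained GST-NES-NLS, 0.01% Triton X-100 reduces such background, probably by limiting non-specific sticking, and nuclei continue to accumulate cargo and exclude antibodies. Whether this carries over to our fibroblasts and reporter will be checked first.

Both cultures will be loaded without blocker, with 1% BSA, and with 0.01% Triton in the transport mix. We will report the two compartments separately. If cytoplasmic staining falls, nuclear staining holds and the gap closes, we will not interpret the original ratio as an import defect.

Integrity will be assessed after the complete incubation. PARP staining performed without detergent must be negative after 0.01% Triton and positive after 0.25%. Unfixed nuclei must also exclude a cargo-sized dextran, and entry seen only with Triton will prompt a lower dose or BSA.

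Where Triton reduces background and passes these controls in both cultures, the primary comparison will use the Triton-containing mix.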